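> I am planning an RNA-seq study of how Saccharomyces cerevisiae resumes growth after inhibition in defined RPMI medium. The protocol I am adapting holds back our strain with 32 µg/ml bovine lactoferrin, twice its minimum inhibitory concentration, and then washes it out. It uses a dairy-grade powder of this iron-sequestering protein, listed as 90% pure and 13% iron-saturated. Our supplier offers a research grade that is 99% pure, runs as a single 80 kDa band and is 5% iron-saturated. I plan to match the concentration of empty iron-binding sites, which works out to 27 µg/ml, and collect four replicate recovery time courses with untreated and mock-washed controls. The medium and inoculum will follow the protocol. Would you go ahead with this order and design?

The arithmetic holds. The dairy powder supplies 32 × 0.90 × 0.87, or about 25 µg/ml of iron-free lactoferrin equivalents, as does 27 µg/ml of the research grade. That is roughly 0.6 µM of empty sites. RPMI is formulated without added iron, so this could plausibly sequester the trace present, and keeping the same medium and inoculum removes two obvious reasons for the dose to shift.

The calculation assumes, however, that empty sites are what stops growth. The inhibitory concentration was measured for a whole powder, a tenth of which is something else. That fraction amounts to about 3 µg/ml, which is negligible for an inert milk protein but around micromolar for a small peptide. It is background knowledge that cleavage of lactoferrin releases cationic peptides that can be considerably more antifungal than the parent, and that other basic antimicrobial milk proteins copurify with it. A 99% pure, single-band product is likely to be depleted of both. The better reagent could therefore be the weaker inhibitor, although the specifications cannot establish this.

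The twofold margin over the inhibitory concentration would absorb a modest error in iron saturation, but it would not cover the loss of an active component. Nor would the controls save the study. Untreated and mock-washed cultures account for growth and handling, but if treatment never arrests the cells, four replicate time courses contain no recovery to measure. Raising the dose until growth stops could produce a different kind of arrest, with different reversibility and a different transcriptional exit.

Higher purity would be worth that trouble if the aim were to define the action of intact lactoferrin. The stated aim is recovery from inhibition, for which a working reagent already exists. Loss of potency is uncertain, but plausible enough to make the substitution a poor trade.

The order should be changed to the protocol's dairy-grade product, in one lot sufficient for the study. Once a small growth test confirms arrest at 32 µg/ml and regrowth after washing, the time courses can proceed as designed.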